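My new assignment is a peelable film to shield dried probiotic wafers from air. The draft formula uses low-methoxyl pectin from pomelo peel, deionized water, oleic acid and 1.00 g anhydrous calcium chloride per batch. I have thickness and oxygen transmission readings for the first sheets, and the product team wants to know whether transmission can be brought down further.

Nothing buffers this formula, so calcium chloride can drag it to about pH 3.5, where half of pectin's carboxyl groups are uncharged. I'll supply equal calcium as 1.68 g anhydrous calcium propionate and check for pH 4.4–5.0 before casting. That should cut oxygen transmission, probably because more carboxylates can form calcium bridges. Since the benefit is inconsistent across laboratories, I'll measure replicate sheets made with each salt at the wafers' storage humidity, and switch only if permeance multiplied by thickness falls.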